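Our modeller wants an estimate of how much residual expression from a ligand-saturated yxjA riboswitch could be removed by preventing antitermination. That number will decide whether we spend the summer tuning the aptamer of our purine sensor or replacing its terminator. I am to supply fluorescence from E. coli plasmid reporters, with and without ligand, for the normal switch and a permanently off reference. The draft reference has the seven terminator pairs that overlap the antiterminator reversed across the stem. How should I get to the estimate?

The seven reversed pairs in the reference are what could sink this estimate. The calculation assumes that the reference terminates normally, but that change leaves yxjA stuck on in this kind of reporter, even with pairing and GC content conserved. I would get an inflated floor and might recommend replacing a perfectly good terminator. The defect remains when the aptamer is gone. It most likely lies in the terminator itself, by a mechanism that isn't established.

So choosing the reference is the main job. I'll list the terminator pairs whose 5′ bases also pair in the antiterminator, then reverse one, two and three cumulatively, starting separately at each end. I'll measure these beside the normal switch with and without ligand, and keep the smallest change that is low in both. Two should be enough here, although I wouldn't assume that number in Bacillus or for another terminator. I'll go further only if switching persists.

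If a candidate stays bright, I'll cut the aptamer and the antiterminator's upstream strand identically from it and from the normal switch. I'll read both against blank and no-terminator controls, checking that the unswapped version is dim. A candidate brighter beyond replicate scatter leaks, and I'll use fewer reversals or the other end. If both are equally dim, I'll look for unwanted pairing with the removed region and redesign. If leakage comes before locking, I'll try upstream-strand mutations, an unproven alternative that could also disturb the aptamer.

With background-corrected fluorescence per unit density, I can then estimate the removable fraction as (S − R)/S. Here S is the saturated normal switch and R is the reference in the same medium. I'll call it approximate, since it assumes the two terminators work equally well.

The modeller will get a number based on the smallest locked-off mutant, and I am dropping the seven-pair reference.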